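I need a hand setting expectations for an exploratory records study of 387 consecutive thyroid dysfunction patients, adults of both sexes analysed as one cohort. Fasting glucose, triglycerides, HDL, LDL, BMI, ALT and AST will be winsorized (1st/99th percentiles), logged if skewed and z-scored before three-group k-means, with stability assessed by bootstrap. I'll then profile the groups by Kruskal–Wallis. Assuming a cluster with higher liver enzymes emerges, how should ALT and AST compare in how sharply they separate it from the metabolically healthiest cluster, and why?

We can start with where the enzymes come from. ALT is concentrated in the liver and tends to track the fatty liver that accompanies high BMI, high triglycerides and insulin resistance. AST also comes from muscle and red cells, so more of its variation is unrelated to metabolism. Our healthiest cluster should therefore be more distinctly low in ALT, and a metabolically driven high-enzyme cluster more distinctly high in it.

Could our processing erase that difference? Z-scoring removes any advantage ALT has from its wider raw range, and because the enzymes are strongly correlated, k-means will tend to select people who are high in both. That narrows the gap, but it leaves intact ALT's closer relationship with the other variables that define the healthy cluster.

We should also consider the thyroid disease itself. Hypothyroid myopathy can raise AST, and thyrotoxicosis can raise both enzymes. To reverse the order, though, patients with AST-dominant elevations would have to make up much of the cluster. In a consecutive series, which probably includes many mild or treated cases, fatty liver is the likelier driver.

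Finally, we are pooling the sexes. Men tend to have higher ALT and lower HDL, so the high-enzyme cluster may be disproportionately male. That would tend to reinforce ALT's lead, although we should look at the sex mix before attributing all of it to metabolism.

We should expect both enzymes to separate the clusters clearly, with ALT somewhat sharper and AST close behind, because ALT is more liver-specific and more closely tied to metabolic dysfunction. We can compare them using a pairwise effect size such as Cliff's delta, since Kruskal–Wallis addresses all three groups at once. These contrasts will be descriptive, as both enzymes helped to create the clusters.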